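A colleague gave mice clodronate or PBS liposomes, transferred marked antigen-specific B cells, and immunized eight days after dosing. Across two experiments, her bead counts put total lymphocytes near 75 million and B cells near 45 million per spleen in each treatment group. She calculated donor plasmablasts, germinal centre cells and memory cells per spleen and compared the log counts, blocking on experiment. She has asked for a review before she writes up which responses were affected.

Her comparison of absolute counts is appropriate. Counts become misleading when clodronate shrinks the overall B cell pool, as it can even after a wait of this length. Donor subsets may then fall along with everything else, and each should be expressed relative to total B cells in the same spleen. Here both groups have about 45 million B cells, so that division would rescale them equally and leave the fold changes essentially as they are.

She can finish in the usual way.

1. Confirm that the gates are consistent across treatments and that CD138-positive cells with reduced CD19 are included, so that plasmablasts are counted.

2. Calculate cells per spleen as subset events ÷ bead events × beads added, divided by the fraction of the spleen in the tube.

3. Show total lymphocytes and B cells for every mouse, so that readers can see that cellularity was comparable. Reports of B cell loss after clodronate are limited and inconsistent, so she should look at these totals again in each new cohort.

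4. Keep her model of log counts with treatment as the effect of interest and experiment as the block. For each subset, report the treated-to-control ratio with its confidence interval, and plot one point per animal.

5. Add each subset's percentage of all donor cells if she wants to say that one fate is affected more than the others. A selective defect should alter that composition.

Provided that macrophage depletion was confirmed, she can read a clear fall in a subset's count as a reduced response under depletion, since there is no general shortage of B cells to explain it. Where an interval is wide and includes no change, she should call the result inconclusive. Her main figure can stay in cells per spleen, and the write-up can go ahead.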